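How do you know that a genetic tool has reached everything it should? The mouse line TgHoxa3-Cre supposedly labels two hindbrain segments, but leaves out the rear of one. Neurons born in that strip stay unmarked, and can wrongly be declared to have come from elsewhere.

Likewise, a death gene can eliminate almost all targeted fly neurons by adulthood while leaving plenty of their material during development, when it possibly still influences neighbours. One gap lies in space and the other in time, but both hide behind assumed completeness.

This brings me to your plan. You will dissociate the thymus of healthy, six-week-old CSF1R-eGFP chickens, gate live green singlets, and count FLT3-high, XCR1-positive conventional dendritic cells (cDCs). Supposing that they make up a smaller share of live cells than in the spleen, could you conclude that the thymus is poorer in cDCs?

You too are assuming completeness, and in two organs. Any cDCs outside the reporter's reach would vanish like those unmarked neurons, so poorer labelling in the thymus would look like scarcity.

I can only suspect this for thymus. In three-week-old spleen, however, roughly a fifth of cDCs are eGFP-negative or low despite full surface CSF1R, and we don't know why. Please gate FLT3 against XCR1 on all live singlets in both organs, and confirm that the thymic cluster is MHCII-high and lacks macrophage and lymphocyte markers. Compare those totals first, and then ask how much of each is green.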